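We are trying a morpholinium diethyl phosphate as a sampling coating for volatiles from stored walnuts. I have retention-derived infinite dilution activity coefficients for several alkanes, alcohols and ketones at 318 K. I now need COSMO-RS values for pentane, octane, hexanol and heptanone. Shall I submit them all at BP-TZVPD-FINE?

Such predictions come from feeding calculated surface charges into an approximate interaction model, so costlier charges need not improve the answer. Use FINE for your alcohol and ketone, but expect it to overestimate alkanes roughly tenfold. Start pentane and octane at BP-SVP-AM1, the cheapest level, which runs low but usually beats the even lower BP-TZVP. Because findings vary across labs, try all three against your measurements on the same ion-pair basis. For each family, adopt whichever gives the smallest root mean square of ln(predicted/measured).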